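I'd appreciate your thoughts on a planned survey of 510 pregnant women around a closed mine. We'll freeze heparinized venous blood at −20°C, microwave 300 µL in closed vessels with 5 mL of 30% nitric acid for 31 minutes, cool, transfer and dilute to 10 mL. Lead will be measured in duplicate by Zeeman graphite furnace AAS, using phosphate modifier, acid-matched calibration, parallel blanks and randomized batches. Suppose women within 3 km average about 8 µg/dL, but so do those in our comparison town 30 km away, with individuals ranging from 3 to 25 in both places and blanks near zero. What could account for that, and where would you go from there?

Your digestion dilutes the blood about 33-fold, so 8 µg/dL becomes 2.4 µg/L, and your range becomes 0.9 to 7.5 µg/L. Furnace detection limits are roughly a few tenths of a µg/L. The lowest samples will be imprecise, but nothing approaches saturation, and that noise couldn't hide a substantial difference between groups this large.

Could poor recovery flatten the comparison? You have roughly 25 to 30 mmol of acid for about 60 mg of blood solids, a generous excess. Lead isn't volatile under these digestion conditions, and the dilution, modifier and Zeeman correction limit furnace interference. Any remaining proportional loss would affect both towns: at 80 percent recovery, a twofold difference is still twofold. It would also mean that true exposure was even higher.

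Contamination from collection tubes could escape digestion blanks. However, adding 5 µg/dL to a 4 mL sample takes 200 ng of lead, far beyond what trace-element tubes should contribute, and a constant addition would preserve the difference between towns. A few tube blanks and a certified reference blood would check both contamination and recovery.

The likeliest reading is that both populations really have elevated exposure, and that your comparison town isn't unexposed. Shared sources could include soil or clay eaten during pregnancy, cookware, glazes, remedies, cosmetics, spices, water or battery recycling. Mine material could also travel in food, river sediment or building fill, or the towns could have different sources. Pregnancy releases lead stored in bone, so previous residence matters too. Equal averages therefore don't clear the mine.

I would next visit high- and low-lead women in both towns, take residential, occupational and dietary histories, and test their dust, soil, water and suspect products. Lead isotope ratios may help if the candidate sources differ. Meanwhile, arrange exposure advice and repeat testing for women with elevated results, starting with the highest.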